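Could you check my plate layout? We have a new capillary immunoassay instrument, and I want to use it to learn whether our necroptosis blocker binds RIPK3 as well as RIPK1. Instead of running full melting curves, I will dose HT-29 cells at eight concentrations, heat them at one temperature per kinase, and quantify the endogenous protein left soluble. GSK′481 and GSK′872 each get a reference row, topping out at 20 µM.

Move the RIPK3 question to recombinant human kinase domain before booking the instrument. GSK′872 binds that domain, yet leaves cellular RIPK3 melting like vehicle, so expect a flat reference row. The evidence comes from limited western blotting, but a new detector cannot be assumed to rescue it.

Run SYPRO Orange melts, diluting your blocker threefold from 30 µM beside 30 µM GSK′872. Confirm by ADP-detection kinase assay, with 1 µM GSK′872 defining full inhibition. Stabilization plus inhibition supports binding. Trust negatives only where the reference responds. Your RIPK1 rows can stay.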